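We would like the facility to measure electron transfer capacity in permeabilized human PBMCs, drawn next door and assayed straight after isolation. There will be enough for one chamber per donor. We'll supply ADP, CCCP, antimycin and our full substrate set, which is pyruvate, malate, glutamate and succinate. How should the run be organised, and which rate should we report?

Deterioration in storage needn't concern us, as your cells will be fresh. With one chamber, all the fuels end up together, and their combined rate can be called maximal only if none holds respiration back. In PBMCs, the addition known to do so is 0.5 mM octanoylcarnitine, which can lower uncoupled flux for unknown reasons and is best given its own ADP-stimulated run. Your set contains no acylcarnitine, so that loss cannot arise.

We'll therefore combine everything in the ordinary way. After permeabilizing, we'll add pyruvate and malate, followed by ADP, glutamate and succinate. We'll then titrate CCCP until flux stops rising, and finish with antimycin. Report the uncoupled plateau on all four substrates, minus the antimycin-resistant rate.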